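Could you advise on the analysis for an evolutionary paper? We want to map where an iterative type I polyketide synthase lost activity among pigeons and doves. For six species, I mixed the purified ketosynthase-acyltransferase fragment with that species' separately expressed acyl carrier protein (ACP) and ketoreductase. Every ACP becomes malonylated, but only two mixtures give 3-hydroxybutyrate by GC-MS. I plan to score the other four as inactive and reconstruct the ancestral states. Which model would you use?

Score those four as unknown before fitting any model. An ACP expressed apart from its synthase can be malonylated and still yield nothing with a healthy ketosynthase, so your tree might record which proteins tolerate being cut apart.

Repeat all six assays with *E. coli* holo-ACP and the native carrier in adjacent tubes, each at 100 µM holo protein. This stand-alone type II carrier can reveal activity that redesigned constructs and longer incubations miss. The precedent is just one bird synthase, so your two positive species will be useful checks. Confirm carrier loading and ketosynthase priming by mass spectrometry, and include catalytic cysteine-to-alanine mutants to exclude host enzymes.

Score a ketosynthase as competent if either carrier supports product above its mutant control. Keep that character qualitative, since it tells you neither the native rate nor the final product.

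Where both carriers fail, check that the ketoreductase reduces each acetoacetyl-ACP. Then test the uncut synthase, because the ketosynthase fragment may also be an unfaithful model. Enter unresolved species as missing data, and only then see whether any losses remain to be reconstructed.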